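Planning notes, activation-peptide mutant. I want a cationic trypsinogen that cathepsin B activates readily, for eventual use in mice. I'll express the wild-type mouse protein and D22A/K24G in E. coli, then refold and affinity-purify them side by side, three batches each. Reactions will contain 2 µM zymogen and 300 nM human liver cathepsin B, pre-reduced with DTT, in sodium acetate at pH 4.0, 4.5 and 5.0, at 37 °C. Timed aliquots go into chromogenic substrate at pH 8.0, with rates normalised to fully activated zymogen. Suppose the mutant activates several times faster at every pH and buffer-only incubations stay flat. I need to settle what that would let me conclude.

Cathepsin B activates trypsinogen by cutting just before the isoleucine that becomes trypsin's N-terminus, and its rate depends on how the preceding residues fit its active site. K24G removes the lysine that trypsin needs for autoactivation, and the flat buffer controls confirm that the activity requires cathepsin B. That lysine is also needed by enteropeptidase, so the mutant's fully activated reference must come from another route, such as an equal amount of activated wild type, which gives identical trypsin.

Could the human enzyme rank the variants differently from mouse cathepsin B? The two are roughly 80% identical, with a well-conserved active site and similar specificity. Species differences might shift the exact rates, but are very unlikely to erase a several-fold advantage seen at three pH values across independent batches.

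I could conclude that D22A/K24G is a substantially better substrate for activation by cathepsin B than wild type at pH 4.0–5.0. I will report the initial-rate ratio at each pH, with variation between batches, and take the mutant forward as the candidate for mice.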